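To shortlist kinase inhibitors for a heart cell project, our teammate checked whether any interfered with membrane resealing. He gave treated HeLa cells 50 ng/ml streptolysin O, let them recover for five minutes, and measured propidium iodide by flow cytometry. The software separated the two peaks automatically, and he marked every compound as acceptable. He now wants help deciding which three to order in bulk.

Splitting the peaks at their valley is routine, but it passes cells that remain a little leaky, so harmful compounds could reach this shortlist. One gentle dose with lengthy recovery may also mask slowed repair.

Before ordering, retest against vehicle over a toxin titration with one to two minutes of recovery. Anchor each treatment's threshold just above its no-toxin negative peak, and rank compounds by the fraction exceeding it across doses. This captures shifted dim cells and intermediate ones. Because the benefit differs among labs, he should check whether the old and new thresholds rank compounds differently.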